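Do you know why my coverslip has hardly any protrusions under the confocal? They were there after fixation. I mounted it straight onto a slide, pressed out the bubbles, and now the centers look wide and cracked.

You most likely crushed them during mounting. A coverslip placed directly on a slide leaves a gap of only a few tens of microns, while protrusions can stand 100 µm or more. Pressing flattens and splits them, which fits the wide, cracked centers.

Next time, use a spacer taller than the tissue. An adhesive imaging spacer or silicone gasket of 0.25 to 0.5 mm is a reasonable start, or use strips of No. 1.5 coverslip, about 0.17 mm per layer. Fill the well with a non-hardening mountant, since setting ones shrink, lower the coverslip at an angle and seal without pressing. Leave any small bubbles. With the colonies growing on the glass nearest the objective, extra spacer depth costs no working distance.

On an inverted confocal, you can also grow, stain and image in a glass-bottom dish and skip mounting altogether. If the tips look dim, try a clearing medium and a 10x or 20x objective.

Protrusions can also snap off during staining, so pipette against the wall and check them just before mounting. A quick nuclear z-stack of this slide should distinguish the two, as crushed tissue spreads outward while lost tissue leaves a stump or hole.

Remounting won't restore the shape. The slide may still show which markers are present, but use a fresh sample for heights, widths and domain positions.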